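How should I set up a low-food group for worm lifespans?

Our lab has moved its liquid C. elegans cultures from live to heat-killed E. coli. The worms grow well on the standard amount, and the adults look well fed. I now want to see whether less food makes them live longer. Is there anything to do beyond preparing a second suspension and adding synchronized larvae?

Most people would halve the food, add L1 larvae and expect adults a little late. With heat-killed bacteria, those adults may never appear. Live food can often be diluted some tens of times, but heated food can cause dauer arrest at half strength, probably because heat destroys essential nutrients. Well-fed adults tell you little about the larval margin.

Raise all the larvae on your standard amount. Once they are young adults, wash them and split them between rations.

If restriction has to begin at L1, first try your batch at 200, 100, 75, 50 and 25 percent, with live-food controls. Hold heating, storage and worm density constant. Count adults daily for a week, and confirm suspected dauers by survival in 1 percent SDS. Use only rations on which nearly all mature, since a few escapers make a biased cohort. Confirm adulthood before scoring, and recheck each batch.

The halving threshold is poorly established, so your preparation may differ. Whether a ration extends life is a separate question for the survival assay.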